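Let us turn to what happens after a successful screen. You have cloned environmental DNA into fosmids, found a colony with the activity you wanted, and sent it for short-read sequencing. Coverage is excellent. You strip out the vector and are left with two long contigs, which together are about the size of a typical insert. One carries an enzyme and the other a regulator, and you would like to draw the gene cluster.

Before you draw it, ask what shows that those genes were ever neighbors. Ligase can build a circle containing a vector, one fragment, another vector and a second fragment, perhaps from a different species. Your assembler folds the identical vectors into one, and then you delete it. What remains looks just like one insert with a gap.

But the length was right, you say. Well, the phage head accepts about 38 to 52 kilobases, whatever they contain. Take 31 kilobases of insert and an 8 kilobase vector. One backbone makes 39, two make 47, and both get packaged.

So restreak the clone, get long reads, and assemble with the vector left in. Insist on reads that travel through each whole backbone, with unique DNA at either end. Then cut with an enzyme whose only site is in the backbone. Two fragments adding up to your circle confirm two copies.

We do not know how often this happens, so check your own clone. If vector lies between the contigs, draw two maps and assign two origins independently.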